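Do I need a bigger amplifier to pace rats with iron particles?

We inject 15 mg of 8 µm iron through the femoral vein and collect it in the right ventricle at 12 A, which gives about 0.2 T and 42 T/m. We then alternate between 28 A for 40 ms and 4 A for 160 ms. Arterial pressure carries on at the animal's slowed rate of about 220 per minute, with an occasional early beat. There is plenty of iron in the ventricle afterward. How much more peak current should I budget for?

Before buying anything, change the 4 A to zero. That current keeps your iron in place, but it is also the likeliest reason you cannot pace. The working explanation is that particles must relax away from the wall between pulses so that the next pull produces a sudden blow. Yours stay pressed against it. A sevenfold jump in current looks impressive, but that ratio cannot tell you whether anything moves.

Here is what I would run.

1. Keep your 12 A collection, holding it constant through the injection and for 30–60 seconds beyond it. Do not start pulsing early.
2. Go to a square wave with 24 A for 40 ms and 0 A for 160 ms. Resist widening the pulse to save iron, because a short gap also wipes out most capture. If you later pace more slowly, stay at 30–60 ms and add the extra time to the gap.
3. Put a current probe on the coil lead, since a zero command does not guarantee zero output. Aim for edges of about 20 ms or less, estimated as inductance times current step divided by driver voltage. Make sure the core is a low-coercivity material such as soft iron.
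4. Score pressure beats that keep time with the coil. Pulse artifacts make the ECG misleading.

You can test this diagnosis within one animal. Run your present program, then change to the one above with no second injection. If the heart starts following, you had enough particles and the waveform was wrong.

Success will be brief, from a few seconds to around twenty, probably because blood carries off the released iron. That loss is the price of capture. You can look for it in unwashed cryosections from hearts frozen before versus after pacing, keeping a magnet in place during freezing.

The evidence behind these numbers is slim, and I cannot say whether a much smaller baseline would be tolerated, so begin at zero.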